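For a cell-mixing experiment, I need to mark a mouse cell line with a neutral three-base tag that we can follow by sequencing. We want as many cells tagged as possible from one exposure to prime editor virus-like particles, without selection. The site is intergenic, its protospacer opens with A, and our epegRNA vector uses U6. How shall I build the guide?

This RNA gets made in one cell and used in another, with no top-up. In any such arrangement, boosting output at the source is a poor bargain if the change means that less gets aboard, or works less well on arrival.

My reflex would be to help U6 by putting G before the A. Yet that overhang probably weakens the guide's loading into the editor, and I'd risk a largely untagged population. Editing by particles can drop roughly three- to fivefold this way, depending on the target.

I'll hold the spacer to 20 nucleotides, starting with the native A, and also clone a version where G takes the A's place. I'll sequence the promoter junctions to exclude an extra G. A replicated titration against the extended form, with particle numbers matched and results compared below saturation, will decide which guide tags the line.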